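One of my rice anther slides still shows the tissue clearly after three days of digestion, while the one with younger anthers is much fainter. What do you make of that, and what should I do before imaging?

Most likely you are seeing mature walls. Older anthers develop lignified endothecium and sporopollenin-coated pollen, which proteinase K cannot digest, so visible tissue may be adequately cleared. Rather than waiting for transparency, hold both slides in clearing solution without enzyme at 37 °C. Autofluorescence competes with the transcript signal, so compare them in your imaging channels at matched settings on the run day, before staining.

- If you see crisp walls with dark interiors, stain, and go ahead if the DAPI nuclei are sharp.
- If background is bright, photobleach for three hours or more, before adding fluorescent stains or readouts, and recheck. Pollen walls may still glow and need masking.
- Only if the cell interiors themselves look milky, give one more night at 37 °C in fresh clearing solution with new proteinase K.

Image the younger slide first. Mature walls may still interfere, so treat the older one as a pilot and check transcript counts, blanks and known markers. If those are poor, try cellulase and pectinase before clearing the next older batch, though neither removes lignin or exine.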